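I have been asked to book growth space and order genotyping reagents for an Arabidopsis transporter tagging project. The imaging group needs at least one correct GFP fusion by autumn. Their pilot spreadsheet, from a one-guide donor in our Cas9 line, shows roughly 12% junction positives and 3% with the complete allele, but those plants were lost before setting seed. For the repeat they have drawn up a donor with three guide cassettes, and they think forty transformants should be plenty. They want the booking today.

My booking depends on the precise rate of whichever construct gets dipped. Forty plants sounds generous at 12%, but a junction band does not establish a usable fusion. I can only count correct full-length alleles amplified from outside both arms.

For a 95% chance of at least one, I need about 3/p plants. That is 3/0.03, or 100, with the pilot donor.

Can I carry that rate over to the redesign? No. Their guide already works well, so more cassettes may cut no better and could lower precise yield severalfold. If it fell fivefold, I would need 500 plants, and junction PCR might look healthy the whole time.

I will therefore recommend reusing the one-cassette donor and book for at least 100 transformants, with spare trays because the pilot rate is rough.

I should tell them that support for this is thin and other labs' findings vary. If they want the redesign, they can grow it as an additional batch beside the original, measure indels, and compare precise counts with Fisher's exact test.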